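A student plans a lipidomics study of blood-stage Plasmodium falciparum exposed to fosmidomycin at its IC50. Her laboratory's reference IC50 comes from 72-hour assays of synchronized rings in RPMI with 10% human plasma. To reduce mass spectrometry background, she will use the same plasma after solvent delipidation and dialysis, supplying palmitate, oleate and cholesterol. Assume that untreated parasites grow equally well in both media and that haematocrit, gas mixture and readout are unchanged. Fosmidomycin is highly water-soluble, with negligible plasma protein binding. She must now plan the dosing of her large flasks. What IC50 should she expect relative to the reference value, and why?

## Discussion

Does delipidation change the free drug concentration? Hardly. Binding is negligible, so there is no bound pool to release. Could poor growth sensitize the parasites? Equal growth argues against that. Could dialysis alter uptake by removing phosphate? RPMI supplies over 5 mM and the plasma adds about 0.1 mM, so I dismiss that too.

What else leaves with the lipids? Fosmidomycin blocks isoprenoid precursor synthesis, and loss of protein prenylation is a major reason it kills. External geranylgeraniol or farnesol can partly bypass the block. Solvent extraction should remove such prenols from plasma. Palmitate, oleate and cholesterol cannot replace them. Untreated parasites make their own isoprenoids, so normal growth would hide the loss.

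Could 10% plasma hold enough to matter? Deliberate rescue uses micromolar prenol, and I would guess the medium holds only nanomolar amounts. That argues against full rescue. But how large is the demand? At 2% haematocrit and 1% parasitaemia, there are about two million parasites per millilitre. Each nanomolar of prenol then offers about 300,000 molecules per parasite. If a parasite needs around a million prenyl groups per cycle, even partial salvage could count. At the IC50, synthesis is only partly blocked, so plasma need only cover some of the shortfall.

I therefore expect an IC50 below the reference, because delipidation removes a salvage supply that cushions the drug. I am moderately confident of the direction, but these rough figures cannot give a fold change. The reference dose risks inhibiting her flasks by more than half. She should run one 72-hour titration in both media side by side, then dose the flasks at the value measured in delipidated plasma.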